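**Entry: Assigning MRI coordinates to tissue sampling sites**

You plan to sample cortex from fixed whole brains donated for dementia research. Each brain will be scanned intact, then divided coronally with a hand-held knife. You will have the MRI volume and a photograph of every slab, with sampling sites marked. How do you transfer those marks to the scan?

**What to expect:** A flat MRI slice leaves misalignment even after in-plane warping. The cut face generally follows a curved surface through the scan, so parts of that slice come from the wrong depth.

**Procedure:** Remove the background, mask damage, convert to grayscale and downsample to MRI resolution. With a bounded, gradient-free optimizer, minimize the summed Euclidean distance between eight-neighbor modality independent neighborhood descriptors (MIND).

1. From a manual pose, search rigidly, coarse to fine, over 20 mm of depth and a 30° range per axis.
2. Fit a 3D affine transformation.
3. Fit in-plane displacements at about 32 evenly spaced control points.
4. Most importantly, optimize in-plane and through-plane displacements jointly. Depth shifts sometimes reach 6.5 mm, and bounds should leave room beyond that.

**Checks:** After each stage, inspect gray-white overlays on both sides and at the midline. Check the Jacobian for implausible stretching.

**If local mismatches persist:** Try fitting with each hemisphere's 3D mask, blend smoothly and reinspect. Support for this is slight and only visual. Failing that, revisit initialization and bounds.

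**Decision:** Keep the single bilateral fit whenever all three regions align.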